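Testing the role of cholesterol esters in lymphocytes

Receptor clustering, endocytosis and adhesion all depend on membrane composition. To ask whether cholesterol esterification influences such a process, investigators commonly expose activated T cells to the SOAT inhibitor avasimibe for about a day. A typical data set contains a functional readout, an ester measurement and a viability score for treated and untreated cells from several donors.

These measurements show that the drug reached its target, but leave the cause of the functional change open. In activated human CD4+ cells, avasimibe additionally restrains glucosylceramide synthase (GCS), which turns ceramide into the precursor of most glycosphingolipids. The resulting lipid shift rivals that caused by the GCS inhibitor D-PDMP, so a whole phenotype could be unrelated to esters.

A sound design therefore measures plasma membrane hexosylceramide and ceramide alongside free and esterified cholesterol. For every donor, the hexosylceramide/ceramide ratio under treatment is expressed as a fraction of the vehicle ratio. Fractions reliably below one point to diminished GCS activity, whether or not ceramide rises.

The decisive step is to repeat the functional assay with pactimibe, at a tolerated dose giving similar ester loss, and with eliglustat or GCS knockout. An effect shared only by pactimibe, without sphingolipid changes, favours SOAT. One shared only by selective GCS loss favours GCS, while one shared by both may involve both. Resemblance to D-PDMP is insufficient because that compound also acts elsewhere.

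Support for this confound remains narrow. Where sphingolipids and lysate GCS activity prove unchanged under the chosen conditions, it is unlikely.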